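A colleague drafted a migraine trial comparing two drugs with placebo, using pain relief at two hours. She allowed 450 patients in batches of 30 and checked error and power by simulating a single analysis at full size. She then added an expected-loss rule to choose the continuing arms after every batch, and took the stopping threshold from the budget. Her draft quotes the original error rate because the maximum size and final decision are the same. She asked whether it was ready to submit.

Recalibrate with dropping switched on, enlarging the first stage until familywise error meets its target, and set the stopping threshold only after that. The quoted rate describes a trial in which every arm gets its full share. Here a drug could shine by chance in ten patients, stop recruiting and still be declared effective. Placebo could also be closed after a bad start, flattering both drugs. Such frozen estimates are the probable, though unconfirmed, reason this kind of dropping raises false positives even at a fixed total.

First verify the calculation. Each arm's posterior should be Beta(1 + patients relieved, 1 + patients not relieved). There are four possible conclusions: neither drug, only the first, only the second, or both beat placebo by the margin. Call the probability of the likeliest conclusion P. For every allowed set of continuing arms, the gain is the updated P, averaged over beta-binomial outcomes for the next 30 patients, minus the present P. The set with the greatest gain continues.

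Her existing simulation is the right starting point, provided it shows sufficient power and leaves some type I error unspent. If it does not, she should change the size or margin.

Next she should simulate inactive drugs, with dropping and all 450 patients, trying first looks at 30, 60, 90 and so on until error is acceptable. She should then check power with the hoped-for effect, recording every stage's gain and best conclusion under both scenarios.

Those records let her replay each trial, stopping when the gain is no greater than C/Q, the cost of a stage over the loss from a wrong conclusion. She should scan a grid, keep the largest value satisfying both targets, and confirm it on 5,000 new trials per scenario. Finally, she should simulate retaining all three arms, which may need fewer patients unless one is much worse.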